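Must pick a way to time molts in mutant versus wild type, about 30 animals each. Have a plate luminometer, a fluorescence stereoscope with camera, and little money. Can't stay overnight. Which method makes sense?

Use the luminometer, provided it can run unattended for about three days at a steady temperature. Worms expressing luciferase glow while eating luciferin and dim during each lethargus, giving you all four molts for each animal.

- Get a sur-5p::luciferase::GFP strain, such as PE254 or PE255, from the CGC. Cross it into your mutant by following GFP, allowing two to three weeks.
- Put one arrested L1 per well in a white 96-well plate, with a final 200 µl of S basal containing cholesterol, 10 mg/ml OP50 and 100 µM D-luciferin. That uses under a milligram of luciferin per plate.
- Add food last to start everyone together. Intermix about 40 wells per genotype to allow for losses, include blanks, and use a clear, breathable seal.
- Read for one second per well every five minutes for 72 hours, longer for slow mutants.

Run a wild-type pilot and check the chamber temperature, since readers often run warm.

If you can't book the reader or wait for the cross, use the camera to image single worms in small seeded wells every minute or so, and score lethargus as pauses in movement. If only one molt matters, stagger the cultures so it falls in daytime and check pumping every 30 minutes.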